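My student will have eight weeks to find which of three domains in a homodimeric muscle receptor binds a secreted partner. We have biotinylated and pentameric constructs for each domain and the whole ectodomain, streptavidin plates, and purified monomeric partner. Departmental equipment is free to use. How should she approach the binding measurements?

She will be studying singly what the cell displays in twos. Taking an assembly apart can make a working component undetectable in one setup, so rejection by that setup is weak evidence. On your plates, the true domain might look inert, and her eight weeks could disappear into unnecessary dimer engineering.

Surface plasmon resonance (SPR) can reveal near-intact affinity in a domain that a pentamer assay misses in both orientations. It may not always do so, and whether re-pairing or wash-free detection explains it is unsettled.

Have her run SPR on all three, whatever any plate shows. She should capture the biotinylated domains, ectodomain and a tag-only control at equal molar levels, gel-filter the partner immediately before use, and inject 0.1 to 10 times the intact KD. Adjacent pairs and forced dimers should wait until every domain has failed there too and she has checked folding and oligomeric state.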